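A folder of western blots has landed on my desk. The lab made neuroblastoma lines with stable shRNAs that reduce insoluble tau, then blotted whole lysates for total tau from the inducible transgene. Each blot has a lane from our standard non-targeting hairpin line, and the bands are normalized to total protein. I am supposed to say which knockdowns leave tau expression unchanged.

Equal bands tell me only that two hairpins leave equal amounts of tau. Our standard hairpin makes a guide RNA too, and one unintended target might pull tau down. If it removed a fifth, every matching knockdown would also be missing a fifth. Loading normalization would never show that.

So I need lanes from parental cells without a hairpin and from cells carrying an unrelated control hairpin, checked for transcript matches. I will induce these alongside our standard line, blot within the linear range, and estimate each control-to-parental ratio with a confidence interval from independent cultures. The evidence I know of is slim and comes from fly cells, so I won't presume a fault.

Agreement well inside our tolerance lets me use the existing blots. Equal drops in both controls suggest a general treatment effect, so I would keep a matched hairpin baseline. If only ours drops, I will provisionally multiply the old ratios by its ratio, then remeasure total and insoluble tau against a validated control. Meanwhile, I will record its neutrality as untested.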